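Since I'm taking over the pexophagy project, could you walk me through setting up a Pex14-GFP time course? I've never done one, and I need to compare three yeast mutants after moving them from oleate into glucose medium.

You'll build up peroxisomes in oleate, switch to glucose without nitrogen, and follow the release of free GFP by western blot. Run tagged wild type and an atg36Δ or atg1Δ control alongside your mutants.

- Grow cells at 30 °C to mid-log phase in glucose medium.
- Wash and transfer to oleate medium at an OD600 of about 0.2 to 0.5 for 16 hours. A typical recipe is synthetic medium with 0.12% oleate, 0.2% Tween 40, 0.1% yeast extract and 0.1% glucose.
- Check for increased GFP puncta, then wash twice and resuspend at OD600 1 in SD-N (0.17% yeast nitrogen base without amino acids or ammonium sulfate, plus 2% glucose).
- Collect 2 ml at 0, 2, 4, 6 and 24 hours into 10% final TCA on ice. Wash with cold acetone and bead-beat in sample buffer.
- Load about 0.3 OD units on a 12% gel and probe for GFP and Pgk1. The fusion runs near 65 kDa and free GFP near 27 kDa.

Plot free GFP as a fraction of total GFP from three independent cultures. Keep nitrogen in the medium if you specifically want the glucose response, but expect weaker processing.

Pilot the two controls first, and wash oleate cultures before reading OD because the emulsion scatters light. Compare time-zero samples carefully, since poor peroxisome induction can resemble defective pexophagy.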